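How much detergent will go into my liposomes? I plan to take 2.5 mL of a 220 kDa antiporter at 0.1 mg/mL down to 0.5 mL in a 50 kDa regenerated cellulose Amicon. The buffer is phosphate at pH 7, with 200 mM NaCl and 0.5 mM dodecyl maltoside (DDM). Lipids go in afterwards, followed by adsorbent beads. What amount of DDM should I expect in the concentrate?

Best answer. The usual fear is that protein will escape into the filtrate, but at over four times the cutoff yours should stay put.

The harder part is that you need to know the fate of a self-associating additive, with only a filter rating to go on. Such material needn't behave like a solid particle of the same mass. It can pass, stay or do something in between, and the rating won't say which.

Treat the roughly 70 kDa micelles as fully retained and you'll predict about 2.5 mM, which is too high. Assume that DDM washes through, as it does in some 50 kDa units, and you'll be about threefold low. You might then use too few beads and put leaky liposomes down to the antiporter.

Retention has to be found for the device and starting concentration, because micelle mass doesn't predict it. Dilute DDM passes 50 kDa polyethersulfone freely, but accumulates on the 30 kDa version and on your cellulose. The reason is unknown. Your empirical factor is about 0.56, so:

free DDM = 0.5 × [1 + 0.56 × (5 − 1)] ≈ 1.6 mM.

That is 0.8 µmol in 0.5 mL. Add bound detergent, usually under two grams per gram of protein, which here means up to about 1 µmol more. Treat this as a starting estimate. Check the factor by spinning buffer alone and assaying the feed, retentate and filtrate, and assay the real concentrate if you can spare some.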